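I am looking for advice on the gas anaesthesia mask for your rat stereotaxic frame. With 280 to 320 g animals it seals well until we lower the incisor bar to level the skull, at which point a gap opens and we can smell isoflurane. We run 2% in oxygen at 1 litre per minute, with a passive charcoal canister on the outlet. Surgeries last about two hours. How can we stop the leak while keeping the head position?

Most likely, lowering the bar tilts the snout away from a mask that stays at its original height or angle. Level the skull first, then loosen the mask and reseat it around the snout, with the incisors still hooked over the bar. If its mount won't follow the bar, shim it or fit a mask that travels with the bar. Check too that the tubing isn't pulling it away.

If a small gap remains, stretch a piece of nitrile glove or dental dam over the opening and cut an undersized hole for the snout and bar. That gives you a flexible seal at the new angle. Keep the nostrils clear, and recheck bregma and lambda afterwards.

The other likely contributor is exhaust resistance, since gas will leave through any gap more easily than through charcoal. Weigh the canister and replace it at the manufacturer's limit, keep its vents uncovered, and use short, unkinked tubing. Once the seal is good, try 0.5 to 0.6 litres per minute, provided that meets the mask's minimum flow. That is usually enough for a 300 g rat and reduces what can escape. Watch breathing and pedal reflex, because a better seal may deepen anaesthesia and let you maintain at nearer 1.5%.

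To tell these apart, run oxygen alone with a glove finger stuffed to snout size in the mask, and brush soapy water around the rim at both bar heights. Bubbles only in the lowered position point to fit. If they stop when you disconnect the canister, back pressure is contributing.

If it still leaks, use an actively scavenged mask or put a local extraction arm beside the nose, adjusting suction so it doesn't pull anaesthetic away from the rat. Smelling isoflurane suggests exposure above recommended levels, so fix this before the next two-hour surgery and ask your safety office to verify it with a vapour monitor or badge.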